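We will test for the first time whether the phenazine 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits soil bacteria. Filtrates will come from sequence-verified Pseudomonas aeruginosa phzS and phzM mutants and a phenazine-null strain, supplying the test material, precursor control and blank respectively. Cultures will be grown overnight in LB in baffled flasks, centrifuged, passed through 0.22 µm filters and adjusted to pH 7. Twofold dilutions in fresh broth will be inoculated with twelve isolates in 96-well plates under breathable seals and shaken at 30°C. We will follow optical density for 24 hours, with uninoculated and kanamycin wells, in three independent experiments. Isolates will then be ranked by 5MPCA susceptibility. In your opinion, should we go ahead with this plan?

On paper, the genetics make sense to me. PhzM methylates phenazine-1-carboxylic acid to 5MPCA, and PhzS converts that to pyocyanin, so a phzS mutant should generate the desired compound. What I need to know is whether it will still be present when the isolates meet it.

5MPCA is a reactive, short-lived intermediate. Its methylated ring is open to attack by amines and other nucleophiles, and phzS mutants characteristically turn red as it converts to aeruginosin-type products. An aerated overnight culture in LB, which is rich in amines and becomes alkaline, gives it ample opportunity to react. Filtration then removes the cells that replenish it, and the assay adds another 24 hours in fresh broth. Sequence verification establishes the pathway block, but says nothing about how much 5MPCA survives.

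Would the controls expose this? The null filtrate broadly covers spent nutrients and other Pseudomonas antimicrobials, while pH adjustment removes another source of inhibition. The phzM filtrate covers the precursor, though imperfectly, since its remaining phenazine mixture differs. Uninoculated wells help with optical background, and kanamycin shows that inhibition is detectable. None of these separates 5MPCA from its derivatives. An unaffected isolate may never have received a meaningful dose, and an inhibited one may be responding to something else. With no established activity to compare against, either error could pass unnoticed.

I would not go ahead with these filtrates as the basis for a ranking, and I would make two changes. First, I would use freshly prepared, chemically verified 5MPCA at known concentrations. Second, I would measure its survival in the assay medium by LC-MS and use that to set a short exposure or replenishment schedule. I am unsure of its exact lifetime here, but fairly confident that the current plan risks ranking susceptibility to an aged mixture containing little 5MPCA, though labs report mixed results on whether phzS mutant filtrates are rich in the compound.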